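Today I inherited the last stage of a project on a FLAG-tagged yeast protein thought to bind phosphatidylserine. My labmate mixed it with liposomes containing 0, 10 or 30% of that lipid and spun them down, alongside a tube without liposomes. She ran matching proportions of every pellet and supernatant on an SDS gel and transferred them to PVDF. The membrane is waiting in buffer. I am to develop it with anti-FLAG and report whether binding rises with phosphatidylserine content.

Most people would start by putting this membrane in milk for an hour, and I want to check that habit before following it. When lipids are spotted on a membrane and probed with a purified protein, blocking first can reduce or erase the signal. The proposed explanation is that large blocking proteins cover the small head groups. In that situation I would place the dried membrane straight into fresh blocker already containing the test protein.

But where did binding take place here? It happened in the tubes, before the spin. My PVDF carries protein transferred from an SDS gel, and nothing has to find a lipid on it. This is a western blot, so blocking first is right.

1. I will mark the ladder and check the transfer with Ponceau S, then rinse away the stain.
2. I will block for one hour at room temperature in fresh 5% skimmed milk in PBS with 0.1% Tween 20 (PBST), to keep antibody off the bare membrane.
3. I will incubate with anti-FLAG at its recommended dilution in blocking buffer for one hour, then wash four times for 10 minutes in PBST.
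4. I will apply HRP-conjugated secondary antibody for one hour and repeat those washes.
5. I will add substrate and take several exposures, choosing one with no saturated bands.
6. I will subtract local background and calculate pellet ÷ (pellet + supernatant) for each tube. Matching proportions were loaded, so no volume correction is needed.

The tube without liposomes will tell me how much protein sediments by itself, and the 0% sample will show any binding to the other lipids. If the pelleted fraction climbs above both as phosphatidylserine increases, I can report that as support for binding, subject to independent repeats. The milk can go on now.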